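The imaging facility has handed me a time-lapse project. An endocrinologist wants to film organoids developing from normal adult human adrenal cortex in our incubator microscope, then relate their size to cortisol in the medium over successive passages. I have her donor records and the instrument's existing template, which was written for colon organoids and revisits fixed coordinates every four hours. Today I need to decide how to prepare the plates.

My template assumes that Matrigel holds everything still, yet immobilising these cells is probably just what stops them forming organoids. Adult adrenocortical cells proliferate modestly and depend on aggregation. If I embed them, I am likely to film adherent growth and then lose most of the culture at the split. The imaging will have to accommodate suspension.

I will treat 24-well plates for two hours at room temperature with 1.6% Pluronic F-127 in PBS and rinse twice with PBS. Each well will receive around 30,000 cells in gel-free organoid medium containing WNT3A, R-spondin1, EGF, FGF2, FGF7 and FGF10. Because aggregates drift, I will scan whole wells and report size distributions. Every three days I will exchange the medium, saving it for cortisol and leaving the organoids behind.

Pictures cannot replace counts, so I will also log recovered cells over seeded cells, finishing by passage three before growth fades. Evidence on other matrices is lacking. If she needs individual tracking, I will embed spare cells and check their recovery after passaging first.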